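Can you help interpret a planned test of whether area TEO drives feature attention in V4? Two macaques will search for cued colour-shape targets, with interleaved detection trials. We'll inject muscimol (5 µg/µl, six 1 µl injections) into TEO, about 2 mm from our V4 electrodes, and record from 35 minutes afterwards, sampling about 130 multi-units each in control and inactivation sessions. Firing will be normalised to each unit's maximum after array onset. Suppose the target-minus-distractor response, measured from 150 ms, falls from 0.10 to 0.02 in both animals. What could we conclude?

The attention signal falls by 80%, but could V4 simply be less responsive under muscimol? A uniform reduction in gain would cancel when each unit is normalised to its own maximum. To mimic your result, suppression would have to affect the late response more than the onset peak, or leave units dominated by noise.

Here that is a real possibility. Six microlitres would fill the extracellular space of a sphere roughly 2 mm in radius even before diffusion, and your muscimol is about 44 mM, thousands of times an effective concentration. Depending on injection spacing, it could reach the recorded neurons during the session and suppress their sustained firing directly.

Your detection trials provide the check. Compare raw baseline, onset and late firing, and stimulus selectivity, between conditions, and see whether the effect grows nearer the injections. If visual responses are preserved, you can conclude that TEO contributes substantially to feature attention in V4. The fall from 0.10 to 0.02 alone cannot distinguish that from partial inactivation of V4 itself.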